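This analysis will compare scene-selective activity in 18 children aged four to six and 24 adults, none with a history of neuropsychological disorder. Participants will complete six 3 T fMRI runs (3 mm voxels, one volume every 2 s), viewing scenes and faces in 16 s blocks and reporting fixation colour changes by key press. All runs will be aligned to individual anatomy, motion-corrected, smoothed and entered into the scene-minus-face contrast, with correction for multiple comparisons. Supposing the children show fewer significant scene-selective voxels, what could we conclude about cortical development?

A count of significant voxels depends on noise as well as on response strength, so the comparison requires similar sensitivity in both groups.

Head motion is the largest threat. Children aged four to six typically move considerably more than adults, particularly across six runs, and every run is being included. Realignment corrects head position but leaves spin-history effects, movement within volumes and changing distortions. Displacements of a millimetre or more are plausible and substantial against 3 mm voxels. As a rough illustration, 50% more residual noise turns a t value of 4.5 into 3, enough to remove much of a region at a corrected threshold with no change in neural selectivity. Block designs and smoothing offer only partial protection.

Unequal sample size adds to this if the counts come from group maps. With identical effects and variability, 18 participants yield t values roughly 13% lower than 24. Children may also look at the images less consistently, which key-press performance can partly reveal.

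Fewer significant voxels would therefore not establish immature scene-selective cortex, since poorer data alone would be expected to produce that result. Real development remains possible. Testing it requires censoring high-motion volumes, excluding poor runs, and matching groups on residual motion, usable data, temporal signal-to-noise ratio and task performance. Scene-minus-face effect sizes should then be compared directly between groups, in individual regions defined from independent runs. A difference that survives this matching would support a developmental interpretation.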